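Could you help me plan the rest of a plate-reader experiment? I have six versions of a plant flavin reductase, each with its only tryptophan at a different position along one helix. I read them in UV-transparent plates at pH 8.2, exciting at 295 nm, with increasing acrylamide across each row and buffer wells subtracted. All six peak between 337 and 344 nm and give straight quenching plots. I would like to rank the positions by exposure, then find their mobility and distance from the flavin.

Light at 295 nm excites ionized tyrosine as well as tryptophan, and this tyrosinate emits at 340-345 nm. Some protein tyrosines have a pKa of 7-8, so your six proteins could share a background that buffer wells cannot remove. It would draw their peaks together and bias the slopes either way, even with straight plots.

1. Before ranking anything, read a tryptophan-free version at the same concentration, pH, volume and gain. This control matters most. If its emission is negligible, analyze your plates normally and skip to step 5.
2. If it emits, titrate its absorbance at 295 nm against pH beside free tyrosine, fitting the ionized fraction to 1/(1 + 10^(pKa − pH)). A rise near pH 8.2 supports tyrosinate without proving it, so exclude impurities, unfolding and flavin changes. Subtracting this spectrum is only approximate, because mutations can alter the background.
3. Put 7-azatryptophan at each position. Grow a tryptophan auxotroph, wash it, starve it for about 30 minutes, and add the analogue before induction.
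4. Repeat your plates with excitation at 310-320 nm and detection near 380 nm. Check that unlabelled protein gives no band and that labelled proteins keep their activity and kinetics.
5. On a time-resolved instrument, fit anisotropy to r(t) = r₀exp(−t/θ). A θ near 1 ns indicates mobility, which only suggests exposure. A θ matching protein tumbling indicates a fixed residue.
6. Measure donor lifetimes with flavin (τDA) and without it (τD). Calculate E = 1 − τDA/τD and R = R₀(1/E − 1)^(1/6), where R₀ is the half-transfer distance. Cross-check against enhanced flavin emission, since removing flavin can change the structure. Give a range for fixed residues, because the usual orientation factor of 2/3 assumes free rotation.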